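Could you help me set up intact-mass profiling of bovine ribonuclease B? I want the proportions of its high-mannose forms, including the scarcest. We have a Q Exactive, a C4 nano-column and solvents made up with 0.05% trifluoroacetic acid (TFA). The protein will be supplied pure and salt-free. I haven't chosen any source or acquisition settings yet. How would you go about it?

Sodium contamination is the customary worry, but salt-free material largely answers it. Look instead at the additive that accompanies your analyte into the detector. Anything that stays attached spreads one species across several signals, and weak binding doesn't mean that any vigorous-looking treatment will dislodge it.

Your TFA could put satellites on every glycoform, pushing the scarcest below detection. The natural response is to turn up in-source collision-induced dissociation. Yet on an Exactive Plus, a glycoprotein can retain about 30% adducts at the full 100 V, against about 3% with All Ion Fragmentation (AIF) at only 10 eV. The collision cell probably delivers energy better. Your related instrument may behave similarly, but that needs testing.

Inject triplicates with no activation, with in-source activation, and with AIF at 10 eV. For a strong, a medium and a weak glycoform, compare the unadducted signal with satellites at one to three times 113.993/z, where z is the charge. Keep the setting that clears them without fragmenting the protein. Don't expect diluted or blended TFA to solve this. With a single pure protein you can spare resolution, so try 0.05% difluoroacetic acid as the sole additive together with AIF, which should leave almost no adducts.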